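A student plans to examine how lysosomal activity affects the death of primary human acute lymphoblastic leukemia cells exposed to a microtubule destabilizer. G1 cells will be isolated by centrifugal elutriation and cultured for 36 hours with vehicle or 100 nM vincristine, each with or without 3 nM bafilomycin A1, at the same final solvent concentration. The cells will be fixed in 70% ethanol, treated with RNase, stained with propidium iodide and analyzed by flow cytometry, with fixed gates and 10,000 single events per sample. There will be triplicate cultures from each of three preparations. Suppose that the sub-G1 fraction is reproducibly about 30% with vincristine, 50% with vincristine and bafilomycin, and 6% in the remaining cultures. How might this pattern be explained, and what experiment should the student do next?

A G1 cell in this culture takes up vincristine and loses microtubules over the first hours, disrupting transport and accumulating damaged material. With bafilomycin present, it probably also loses some lysosomal acidification and recycling. An unstressed cell tolerates that, as the 6% shows, but a stressed one may not. Elutriation and handling are shared by all cultures and evidently do little harm.

By 36 hours, some cells may have left G1 and arrested in mitosis. These could die with enough DNA to stay above the sub-G1 gate, so bafilomycin might raise the count by changing where cells die or how far they fragment. That would have to account for a fifth of all events, with no extra fragmentation from bafilomycin alone. It is worth checking, but increased death is the simpler explanation.

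The likeliest reading is that lysosomal activity, possibly through autophagy, protects these cells against vincristine, since independent effects would give only about 30%. Next, the student should repeat the four conditions at roughly 12, 24 and 36 hours, measuring annexin V, dye exclusion and absolute live counts in unfixed cells, alongside DNA profiles. LysoTracker and LC3-II/p62 would confirm that 3 nM inhibits lysosomes, and similar sensitization by chloroquine would support the mechanism.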